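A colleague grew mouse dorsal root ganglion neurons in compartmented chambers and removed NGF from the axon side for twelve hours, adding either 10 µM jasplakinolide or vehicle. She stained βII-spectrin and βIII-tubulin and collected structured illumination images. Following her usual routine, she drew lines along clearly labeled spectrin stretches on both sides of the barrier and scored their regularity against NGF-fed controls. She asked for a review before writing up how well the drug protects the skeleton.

The lines were drawn on visible spectrin in axons exposed to 10 µM jasplakinolide. At that dose, most regions keep their periodicity, but some lose spectrin while their tubulin remains. Her lines would skip those stretches and overstate protection. Withdrawal alone disorders spectrin without reducing coverage, so the omission favors the drug. Simply extending the lines through the gaps would blend missing spectrin with disordered spectrin. The analysis should be redone as follows.

1. Add chambers that receive the drug with NGF present for the same twelve hours. They reveal what the drug does by itself.

2. Reselect thin, unbundled axons with the spectrin channel switched off. Use distal regions in the treated compartment, stopping 40 µm short of the tips. Proximal regions appear weakly periodic even in health. Support for that is limited, so confirm the zone in NGF-fed chambers.

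3. Register and binarize the two channels in widefield images, reduce the tubulin mask to continuous centerlines, and disregard spectrin outside axons. Occupancy is the spectrin-positive centerline length divided by the whole centerline length.

4. Fix one spectrin threshold from background staining, then shift it up and down to check that the groups keep their ranking. Inspect each gap for unbroken, focused tubulin.

5. Confirm in healthy axons that the reconstructions resolve the 190 nm repeat. Autocorrelate intensity profiles in consecutive 1,900 nm windows, average within each axon, and subtract the trough near 95 nm from the peak near 190 nm. State how empty windows were treated and whether including them alters the conclusion.

6. Present occupancy beside amplitude. Reduced amplitude with normal occupancy means disassembly in place, while normal amplitude with reduced occupancy means preservation with patchy loss.

The depletion has been described in only one culture system at one dose, so her drug-only chambers must establish its size here.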